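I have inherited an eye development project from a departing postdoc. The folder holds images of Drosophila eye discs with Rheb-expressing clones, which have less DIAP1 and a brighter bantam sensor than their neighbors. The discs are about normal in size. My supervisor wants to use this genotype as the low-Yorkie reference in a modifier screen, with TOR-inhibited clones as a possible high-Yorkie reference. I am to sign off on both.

What would make these genotypes trustworthy references? I need evidence about Yorkie-driven transcription, and the folder has none. In wing discs, high TOR lowers DIAP1 and bantam with no detectable loss of Yorkie activity. Both protect against apoptosis, so a response promoting death could lower the pair. That evidence is thin and the mechanism unknown, so I must test the eye myself.

The opposite reference is doubtful too. TOR inhibition makes wing pouch Yorkie more nuclear and less phosphorylated, yet binding and output fall. I should not expect that nuclear accumulation in eye tissue, nor assume activation.

1. Most of my effort goes into fj-lacZ, ex-lacZ and a minimal Yorkie-responsive diap1 enhancer. I will compare clones with neighbors at matching positions and confirm that Yorkie knockdown lowers each reporter. I will include 29°C, because ex-lacZ can miss TOR inhibition at 25°C.

2. I will stain DIAP1 alongside its reporter. Less protein with steady transcription would point to a route around Yorkie.

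3. I will read localization and S168 phosphorylation only beside those results.

4. Conflicts will need chromatin immunoprecipitation, with IgG, an unrelated locus and Yorkie knockdown as controls. Borrowing from wing practice, I should budget 150–200 discs per genotype and expect only two- to threefold enrichment at diap1. Clones would dilute any change, so I need disc-wide expression, inducing TOR inhibition in grown discs 8–10 hours before dissection.

5. Normal size could conceal extra growth balanced by death. I will stain for active caspase, then restore DIAP1, bantam or both at levels that cause no overgrowth alone, and look for enlargement.

I will approve a low-Yorkie reference only if its reporters fall, ideally with lower occupancy and unchanged unrelated genes. For now, I can record two decreased markers. Yorkie knockdown and warts knockdown would be safer references for the screen.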